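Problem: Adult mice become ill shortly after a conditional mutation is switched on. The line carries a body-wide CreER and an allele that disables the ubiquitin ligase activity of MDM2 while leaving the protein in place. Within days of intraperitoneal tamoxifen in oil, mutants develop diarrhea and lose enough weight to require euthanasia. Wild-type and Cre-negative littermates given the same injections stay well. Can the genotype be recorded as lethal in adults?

Possible cause: The injection route can make this survivable genotype look lethal. Oil and tamoxifen in the abdomen are thought to stress the gut just as p53 accumulates. Injury needs both the mutation and the procedure, so healthy controls cannot exclude it.

Remedy: Give the same doses subcutaneously, with protocol approval. Mice over 20 g receive 3 mg on day 1 and 2 mg on days 2–4, or 150 µL and then 100 µL of a 20 mg/mL stock. Rotate sites on the back and watch for leaks. Start with a few mutants and Cre-positive wild-type littermates, weigh them daily, and examine the gut 5 and 10 days after the first dose.

Verification: Confirm switching by allele-specific PCR and p53 accumulation. If mutants stay well at comparable recombination, the earlier illness depended on the route. Check plasma lipase, ALT and AST, since steady weight can hide pancreatic or liver injury.

Limits: The evidence is thin and covers one allele, so pilot the route for others. Complete Mdm2 loss remains lethal either way.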